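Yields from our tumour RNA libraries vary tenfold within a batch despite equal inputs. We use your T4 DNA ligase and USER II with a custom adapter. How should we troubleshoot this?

The likeliest cause is variation in the RNA, since equal masses of tumour RNA can contain very different amounts of usable template, especially from FFPE. Requantify by fluorescence and compare yield with DV200. Below about 30%, expect poor libraries, and between 30 and 50%, try two to four times more input. If you ligate directly to fragmented RNA, repair its ends with T4 PNK first.

Next come inhibitors carried over from extraction, such as guanidine, ethanol or melanin, which call for repurification. Third is handling. PEG-containing ligations mix poorly and bead recovery can vary, so use a master mix, pipette thoroughly and avoid overdrying. If you heat before adding Thermolabile USER II, cool every tube fully. Faulty enzyme or adapter is less likely, because it would usually affect the whole batch.

To distinguish these, repeat two good and two poor samples in duplicate beside a reference RNA, adding the same RNA spike-in to each. Run qPCR after reverse transcription and again after adapter ligation and cleanup. Disagreeing duplicates indicate handling. A normal spike-in with low endogenous signal indicates RNA quality or quantity, while a low spike-in that improves with RNA dilution indicates inhibition.

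If losses appear only after ligation, titrate freshly annealed adapter and check for dimers. If your adapter is a uracil hairpin on single-stranded cDNA, also try column-purifying before USER II, which can cut poorly in heat-inactivated ligase/PEG mix, though I'd expect that to lower every yield. For irreplaceable poor samples, set PCR cycles individually by qPCR and use UMIs, since extra cycles won't restore complexity.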